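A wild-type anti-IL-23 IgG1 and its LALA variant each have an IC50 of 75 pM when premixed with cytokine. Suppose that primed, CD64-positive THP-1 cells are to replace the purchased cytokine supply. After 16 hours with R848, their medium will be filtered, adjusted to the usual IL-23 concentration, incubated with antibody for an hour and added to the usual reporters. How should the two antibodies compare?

Variable secretion might seem a threat, but adjusting the IL-23 concentration takes care of it.

The use of living producers raises a subtler question. A signal released continuously beside its detector appears harder to block, probably because the blocker gets no head start. In THP-1 co-culture, a silenced antibody's IC50 rises roughly tenfold, while wild-type IgG1 stays near baseline, apparently rescued by anchoring to CD64.

That separation requires producers in the assay well. Here filtration removes them, leaving no fresh secretion and no producer surface to attach to. Each antibody has an hour with a fixed pool of cytokine, so this remains a soluble assay, in which the Fc does not affect potency.

Expect overlapping curves, with midpoints in the region of 75 pM. Use the customary dilution series for both antibodies, and fit four-parameter curves as usual.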